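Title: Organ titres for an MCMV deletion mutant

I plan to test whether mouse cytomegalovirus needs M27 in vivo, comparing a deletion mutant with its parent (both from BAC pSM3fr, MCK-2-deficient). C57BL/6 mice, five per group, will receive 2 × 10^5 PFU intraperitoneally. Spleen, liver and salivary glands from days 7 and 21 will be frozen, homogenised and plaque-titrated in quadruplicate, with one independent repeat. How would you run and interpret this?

The deletion virus lacks both M27 and functional MCK-2, so its phenotype could depend on that background. However, the parent shares the MCK-2 defect, which therefore cannot itself explain a difference. A misleading result would require M27 to matter only when MCK-2 is absent. That is unlikely, since M27 counters interferon signalling by degrading STAT2, whereas MCK-2 affects leukocyte recruitment, macrophage infection and dissemination.

Measurable range matters more. C57BL/6 mice control splenic infection early through Ly49H-positive NK cells, and MCK-2 deficiency lowers salivary gland titres. Parental virus will probably be low in spleen by day 7 and undetectable in spleen and liver by day 21. Day 7 liver and day 21 glands offer the best planned comparisons, and adding day 3 or 4 would widen the range.

The comparison is sound. Prepare both stocks alike, confirm similar growth in fibroblasts, back-titrate the inocula and report log PFU per gram with detection limits. The mutant will most likely be markedly attenuated, often to below detection. Lower titres wherever the parent is measurable support a requirement for M27 for efficient replication in vivo, while organs negative for both viruses are uninformative.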